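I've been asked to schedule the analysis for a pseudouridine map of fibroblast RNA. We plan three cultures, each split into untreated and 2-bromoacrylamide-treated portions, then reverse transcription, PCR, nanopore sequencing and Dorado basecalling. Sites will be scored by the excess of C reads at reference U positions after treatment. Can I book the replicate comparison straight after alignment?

Scoring C at a U position gives me pause, because a marker that depends on an instrument's mistake can vanish with an upgrade. In direct RNA sequencing, RNA004 can read pseudouridine with hardly any of the old U-to-C miscalls, so demanding them loses real sites. Labs differ on this, and anyone using that kit should check with synthetic standards.

But that failure needs the C to be a miscall of native RNA. Our treatment alters pseudouridine so that reverse transcription records it as C, and the pore sees only amplified DNA. The substitution is physically there, and accurate basecalling will preserve it.

So I'll count C reads as planned. I'll align each library, calculate the C fraction at each reference U, subtract the matching untreated value, and compare the three cultures immediately afterwards.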